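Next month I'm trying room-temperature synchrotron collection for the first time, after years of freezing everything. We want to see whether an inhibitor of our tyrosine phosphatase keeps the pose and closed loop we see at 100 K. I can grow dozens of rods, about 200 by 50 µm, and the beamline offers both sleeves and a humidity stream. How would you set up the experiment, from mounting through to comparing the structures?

I'd use sleeves with reservoir solution in the tip, switching to the humidity stream, matched to your mother liquor, if cells vary.

- Mount quickly in humid air, keeping inhibitor in every solution. Practice beforehand.
- Match the beam to the rod's width and collect helically, staying below roughly 100 kGy by RADDOSE-3D. Sacrifice one crystal to measure decay.
- Collect 30 to 60° wedges from 10 to 20 rods, discard damaged frames and merge those with matching cells. Watch the catalytic cysteine for damage.
- Freeze a few from the same batch as controls.

Refine both temperatures identically, to matched resolution, initially omitting inhibitor and loop. Compare omit maps and refined occupancies, allowing open and closed conformers. If the loop opens, check whether inhibitor occupancy fell before crediting temperature.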